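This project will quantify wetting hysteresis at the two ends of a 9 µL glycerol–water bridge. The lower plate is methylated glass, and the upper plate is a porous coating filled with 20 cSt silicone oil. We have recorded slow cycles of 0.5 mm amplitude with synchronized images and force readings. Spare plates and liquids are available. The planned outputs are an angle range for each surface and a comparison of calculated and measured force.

The oil-filled plate touches the same liquid as the glass, so oil can cloak the bridge and cross over, probably helped by gravity. On partly wetted glass it can leave a pinning ridge, which makes both dry angles and an assumption of lubrication unsafe.

Our primary analysis will plot angle and radius against height for each end separately. We expect the upper end to slide at nearly constant angle. The lower end should barely move, with its angle covering about double the dry range. We will report its extremes and full loop, without fitting plateaus.

As controls, we will cycle sessile drop volume on spare glass before and after oil arrival, estimate the oil's own contact angle, and confirm transfer with dye. These matter because the evidence for a ridge is indirect and limited to one slow-moving system.

Finally, we will compare the sensor with F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), using the contact radius, measured angle and signed curvature radii at the sensor's plate. The tension γ will come from an oil-cloaked pendant drop, since cloaking lowers it.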